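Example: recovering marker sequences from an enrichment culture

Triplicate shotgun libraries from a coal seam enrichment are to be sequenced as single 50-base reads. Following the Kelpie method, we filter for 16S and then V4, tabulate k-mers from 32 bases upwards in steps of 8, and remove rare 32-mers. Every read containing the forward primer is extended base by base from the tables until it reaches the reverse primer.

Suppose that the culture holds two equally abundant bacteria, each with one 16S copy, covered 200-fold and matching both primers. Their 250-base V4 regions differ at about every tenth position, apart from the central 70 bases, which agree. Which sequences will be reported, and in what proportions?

Each extension step asks which next base gives a k-mer present in the tables. When several do, longer k-mers are consulted, so the method can stay with one organism as long as a k-mer reaches back to a distinguishing base. With 50-base reads, the tables hold only 32-, 40- and 48-mers.

Call the bacteria A and B. In the first 90 bases, differences occur about every ten positions, so each extension follows its own organism. Could the shared centre make it lose track? Linking the last difference before that stretch to the first one after it requires at least 72 bases, more than any k-mer or read contains. At the exit, both continuations are therefore equally well supported, and both lead to the reverse primer. Kelpie then chooses between them at random, weighted by k-mer abundance, which here is about even.

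Four sequences will be reported, each making up roughly 25%: true A, true B, the start of A joined to the end of B, and the start of B joined to the end of A. About half of the output is thus chimeric, and two organisms appear to be four.

Deep coverage cannot supply the missing linkage, and all three libraries will reproduce the artefact. Use longer reads, such as 150 bases, with k-mers that comfortably span the shared stretch, to recover just A and B at about 50% each.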